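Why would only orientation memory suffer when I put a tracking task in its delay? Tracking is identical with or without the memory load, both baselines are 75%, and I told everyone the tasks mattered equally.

My best bet is that putting tracking inside the delay leads people to protect it despite your instructions. Memory has to survive the whole tracking task, and a lost target can't be recovered, whereas a memory fades without anyone noticing. One-sided costs are common in this design, and matching baselines at 75% equates difficulty without equating priority, so flat tracking is weak evidence of independence.

Give both tasks the same time course. Show the orientations and target cues together for about 1.2 s, run the motion, show both probes together, and only then ask one randomly chosen question. A tracking cost may then appear, though it could reflect competition during encoding as well as storage. If storage alone is your question, keep encoding separate and shift priority with points, using blocks paying 80:20, 50:50 and 20:80 for the two tasks and feedback on both.

The next possibility is that the tracking display or response disrupts memory, without attention being shared at all. Moving objects can interfere with stored orientations, as can the eye movements that follow them, and answering the tracking question first adds both time and interference. If your memory baseline has a blank or shorter delay, this becomes my first suspect. Give it the same motion and duration, require fixation, and ask only one question per dual trial, unpredictably.

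Third, your tracking measure may be less sensitive. Equal baselines don't mean equal slopes, and if errors mostly come from close encounters between objects, withdrawing a little attention may barely change accuracy. Check the confidence interval on the tracking cost and each person's pattern, and see whether adding one target lowers performance. If it hardly does, space the objects further apart and use speed to set difficulty.

The quickest way to separate these is to run six to eight people with about 60 trials each of memory with a blank delay, memory with passive viewing, and dual blocks favouring each task, plus tracking alone. A drop with passive viewing implicates the display. If rewarding memory restores it while tracking falls, you have a trade-off in a shared resource. If memory recovers and tracking stays flat, suspect spare capacity or an insensitive measure. The simultaneous version needs its own baselines and roughly 250 responses per task and load, since tracking costs can be small.

Should the cost stay one-sided with matched displays and simultaneous timing, and ignore the payoffs, treat the asymmetry as real: tracking may interrupt something that maintenance needs. Varying the number of targets would then show whether the cost scales with attentional demand.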